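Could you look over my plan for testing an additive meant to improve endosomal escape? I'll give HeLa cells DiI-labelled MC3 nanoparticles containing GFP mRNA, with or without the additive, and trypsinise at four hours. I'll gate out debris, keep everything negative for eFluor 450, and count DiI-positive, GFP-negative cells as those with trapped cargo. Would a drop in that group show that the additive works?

Not by itself. That group can include membrane-damaged cells, which carry particles but show practically no early GFP, and eFluor 450 misses about half of them. Their translation or escape might be impaired, but an additive that merely reduced their number would still look successful.

Back-gate the group in both arms, looking for low forward scatter. Compare your dye with propidium iodide/Annexin V, which labels them all, using parallel wells with unlabelled particles and non-fluorescent cargo to avoid DiI overlap. Report damage separately, and begin by judging the additive within stain-negative, main-population cells.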